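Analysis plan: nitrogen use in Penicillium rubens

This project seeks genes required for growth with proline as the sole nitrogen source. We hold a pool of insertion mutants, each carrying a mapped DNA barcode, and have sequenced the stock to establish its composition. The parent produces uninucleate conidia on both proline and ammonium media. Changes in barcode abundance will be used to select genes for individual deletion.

Fitness will be measured from new conidia harvested from agar and mixed within each replicate, because mycelium from shaken broth can yield almost uncorrelated replicate scores. One spore suspension will supply the starting reference, proline plates, and matched ammonium plates. Gene scores will average log2(final barcode fraction / reference barcode fraction). Hits must score below −1.5, with score divided by standard error below −3, against both the start and ammonium, which filters out general sporulation defects. Since the supporting evidence comes from another species, a pilot will first check replicate correlations.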